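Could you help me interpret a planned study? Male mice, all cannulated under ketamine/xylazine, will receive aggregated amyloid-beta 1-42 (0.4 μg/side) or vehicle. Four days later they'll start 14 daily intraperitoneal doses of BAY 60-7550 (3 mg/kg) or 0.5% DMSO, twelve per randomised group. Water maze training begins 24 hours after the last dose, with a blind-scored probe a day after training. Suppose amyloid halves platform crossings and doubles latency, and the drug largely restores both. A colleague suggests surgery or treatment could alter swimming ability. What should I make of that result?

The final numbers arise from a chain: a mouse sees the cues, learns the location, recalls it and swims there. Slower swimming could lengthen latency and reduce crossings with memory intact. To explain these results alone, however, speed would have to fall by roughly half and then recover with treatment.

Surgery is an unlikely source, because every group receives the same anaesthesia and cannulation, with about 18 days to recover. Injections and handling are also shared. A small intracerebral amyloid dose is unlikely to cause such a large motor deficit. Acute drug stimulation is similarly unconvincing, since training starts 24 hours after the last dose and the probe comes later still.

The swim tracks offer a direct check. Similar speeds, with shorter training paths and greater target-quadrant preference in treated mice, would exclude a meaningful swimming effect.

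The result would therefore support the reading that BAY 60-7550 largely alleviates an amyloid-induced deficit in spatial learning and memory, with a benefit that outlasts dosing. Because treatment precedes training, it would not separate better learning from better retention, and it would not show that amyloid was cleared.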